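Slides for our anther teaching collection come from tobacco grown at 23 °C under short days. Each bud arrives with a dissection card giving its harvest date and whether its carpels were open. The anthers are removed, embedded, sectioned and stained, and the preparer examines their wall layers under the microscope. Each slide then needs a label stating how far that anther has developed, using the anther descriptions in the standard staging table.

Reading a stage from the table is the usual practice, and it fails when a slowly changing feature of one organ stands in for another. Open carpels, for example, persist about two days beyond the appearance of the inner tapetum under short days. Here the preparer sees the anther's own tissues, so nothing is inferred across organs. Label the slides in the ordinary way.

1. Choose a clean transverse section through the middle of the anther, because oblique cuts make wall layers hard to count.
2. Identify the sporogenous cells and surrounding layers, including any tapetum, because these are the structures students will be asked to find.
3. Match what you see to the table's anther descriptions and write that stage on the slide. The label describes the tissue you examined, so it needs no calibration against pistil length or age.
4. Check a neighboring section, because a fold or tear can hide a layer.
5. File the dissection card with the slide, so that the specimen can be traced to its harvest.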